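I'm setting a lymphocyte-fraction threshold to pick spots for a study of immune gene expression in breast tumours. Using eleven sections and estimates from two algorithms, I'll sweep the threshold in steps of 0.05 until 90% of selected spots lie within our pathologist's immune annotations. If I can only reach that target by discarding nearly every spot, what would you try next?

You would be calibrating against a record that someone drew by eye, with every hit outside it counted as a mistake. If such a record is incomplete, apparent precision has a ceiling that even a faultless measurement runs into, and tightening the threshold mostly throws away good data.

An unannotated patch full of lymphocytes would survive each increase in your threshold and keep dragging the percentage down. You'd blame the algorithm that saw it best, and lose the very spots you want to study. Pathologists do sometimes omit whole dense infiltrates, so my next move would be to get the offending spots read again.

Take unannotated spots that are high outliers under either algorithm, meaning more than 1.5 interquartile ranges above the slide's upper quartile. Hide their crops among just as many random other spots and some annotated ones. Decide which grade will count as positive, then have a different pathologist grade them all blind, from 1 to 3. If the outliers resemble random spots, suspect real false positives, possibly from transcripts diffusing out of nearby infiltrates. If they rank significantly higher and resemble annotated spots, amend the reviewed labels according to their grades and repeat the sweep.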